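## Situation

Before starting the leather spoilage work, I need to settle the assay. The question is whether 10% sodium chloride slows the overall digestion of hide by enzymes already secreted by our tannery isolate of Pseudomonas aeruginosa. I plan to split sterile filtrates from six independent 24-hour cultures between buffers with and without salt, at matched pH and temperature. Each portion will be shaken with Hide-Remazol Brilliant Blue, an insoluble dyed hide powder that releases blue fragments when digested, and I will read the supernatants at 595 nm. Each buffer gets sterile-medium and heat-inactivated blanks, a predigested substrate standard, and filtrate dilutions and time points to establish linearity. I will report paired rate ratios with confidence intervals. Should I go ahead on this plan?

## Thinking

Salt at 10% is about 1.7 molar, enough to act on the hide as well as the enzymes. It can change collagen swelling, access to cleavage sites and enzyme adsorption. Would that mislead me? It would if I were claiming direct inhibition of a protease, but my question is about overall digestion, so those effects belong in the answer.

Salt could also change the colour yield or solubility of the blue fragments, making equal digestion read differently. The predigested standard in each buffer tests that. Dye leaching from shaken powder without any enzyme will appear in the sterile-medium blanks, again at each salt level.

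The filtrate is more than enzyme. I know that Pseudomonas aeruginosa can make blue pyocyanin, which could contribute at 595 nm. The heat-inactivated blanks carry the pigment, and even if heating alters it somewhat, a constant offset will not change a slope. Protease that survived heating would show as a blank rising faster than sterile medium. Carried-over medium adds some salt and competing peptides, but both halves of each filtrate receive the same amount.

Could salt simply be slowing growth or secretion? The cells are removed before the split, so neither can contribute. Could the enzymes lose activity during shaking, or exhaust the easily digested material? The dilutions and time points would expose the curvature and let me compare rates where the response is proportional. Differences in enzyme output between cultures are handled by pairing, with six independent cultures as the replicates.

That leaves the substrate being ground and dyed. It is more accessible than intact hide, so I would not transfer its absolute rate to a stored skin. Still, it is insoluble hide material, identical in both arms, and suits the comparison I want before starting the spoilage work.

I cannot tell how large the salt effect will be, but I am confident the design can measure it fairly. I will go ahead as written, and read a salt-to-no-salt rate ratio whose interval lies below one as slower digestion.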